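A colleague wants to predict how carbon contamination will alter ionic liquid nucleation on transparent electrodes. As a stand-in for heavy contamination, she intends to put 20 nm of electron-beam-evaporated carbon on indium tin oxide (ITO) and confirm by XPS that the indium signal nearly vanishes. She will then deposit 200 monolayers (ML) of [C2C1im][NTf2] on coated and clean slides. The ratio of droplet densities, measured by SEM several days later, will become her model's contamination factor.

The ratio is meaningful only if the coated slide is still coated when she counts. At 200 ML, this liquid leaves patches of ITO uncovered, so her factor could mix droplets on carbon with droplets on oxide. XPS taken before dosing would miss that. The effect is known from SEM pictures alone, with its extent unmeasured, so she has no correction to apply.

She should start both slides at 100 ML, keeping them matched because dose itself changes droplet formation. She should also add a coated slide that gets identical handling but no liquid. Using high-magnification SEM, she can compare gaps and edges on the dosed coating with those two references, watching for oxide texture and small droplets. AFM steps or increased indium XPS signal can confirm an opening, although liquid can mask indium.

If both coated slides are open, the coating or handling needs repair. If only the dosed one is, she should reduce the dose and reimage. Once neither is, she can calculate the factor from fields away from edges.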